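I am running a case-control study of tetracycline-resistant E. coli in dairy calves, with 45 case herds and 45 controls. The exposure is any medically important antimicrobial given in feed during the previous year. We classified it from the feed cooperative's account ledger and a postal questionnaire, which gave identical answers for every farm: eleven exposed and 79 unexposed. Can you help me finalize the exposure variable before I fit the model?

A ledger entry arises when the cooperative sells something, and a questionnaire answer arises when a farmer remembers a product and regards it as medicated feed. A premix bought from the veterinarian during a week of calf pneumonia may produce neither. Identical answers therefore cannot clear your 79 herds, and you may have found only around half of those exposed. That proportion is poorly established, so check farm by farm.

Request prescriptions and sales from all attending practices, with equal effort for cases and controls. Include handwritten prescriptions and those issued earlier but valid that year. Send a follow-up question about outbreak treatments and anything from the veterinarian that went into feed or milk.

Next, link prescriptions to cooperative deliveries or practice sales, and link deliveries back to prescriptions. Code a herd as exposed if any source shows a purchase or reported use, noting that purchase does not establish administration. Flag prescriptions with no purchase separately.

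Fit the model after recoding. Without practice records, describe eleven as a minimum and the unexposed group as unverified.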